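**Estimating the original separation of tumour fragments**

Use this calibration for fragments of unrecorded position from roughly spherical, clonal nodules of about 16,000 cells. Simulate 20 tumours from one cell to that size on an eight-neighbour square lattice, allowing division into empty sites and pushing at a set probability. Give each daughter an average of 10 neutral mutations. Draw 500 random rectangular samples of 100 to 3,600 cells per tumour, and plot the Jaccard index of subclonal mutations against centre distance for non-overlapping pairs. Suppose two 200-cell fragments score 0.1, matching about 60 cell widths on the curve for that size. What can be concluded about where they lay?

Let's first check what 16,000 cells look like in each geometry. On our square lattice they form a flat disc with a radius of roughly 71 cells, so it is about 140 across and a separation of 60 fits comfortably. Packed into a sphere, the same cells have a radius of roughly 16, so our real nodule is only about 31 cells across. A 200-cell fragment is itself about 7 across, which puts the greatest possible centre separation near 25. Even a noticeably elongated nodule would not accommodate 60.

Could we simply rescale the curve? We can't do so reliably, because lineages spread and compete differently in three dimensions. Cells have more neighbours, a larger fraction lie near the growing surface, and clonal patches have different shapes. The relation between mutation sharing and distance therefore changes along with the scale.

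So we cannot conclude that the fragments lay 60 cell widths apart. Their score of 0.1 shows that they share few subclonal mutations, but this calibration cannot place them. We should rerun the simulation on a three-dimensional lattice, sample compact 200-cell blocks with the same mutation detection limit as the real data, and read off the range of separations that give scores near 0.1.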